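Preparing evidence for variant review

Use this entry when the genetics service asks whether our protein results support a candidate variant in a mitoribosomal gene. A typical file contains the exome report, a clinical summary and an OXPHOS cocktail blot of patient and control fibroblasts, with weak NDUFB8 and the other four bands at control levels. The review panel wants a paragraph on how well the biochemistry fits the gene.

1. Record complex IV as undetermined for now. Its cocktail marker, MT-CO2, can stay normal in severe mitoribosomal disease, disguising a combined deficiency as isolated complex I loss.
2. Blot nuclear-encoded COX4, which may fall when MT-CO2 does not. Use a separate membrane, because it migrates near NDUFB8.
3. Obtain enzyme activities, since neither marker's sensitivity is established. Complex IV activity below the reference range means deficiency. Write "spared" only if activity and several subunits are normal.
4. Never score preserved MT-CO2 against the variant, because that could dismiss the true diagnosis.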